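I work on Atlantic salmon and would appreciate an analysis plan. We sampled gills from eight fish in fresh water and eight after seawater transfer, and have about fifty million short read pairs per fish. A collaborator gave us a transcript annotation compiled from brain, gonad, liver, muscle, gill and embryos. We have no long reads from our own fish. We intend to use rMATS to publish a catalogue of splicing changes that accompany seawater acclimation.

Annotations like yours are made by merging transcripts from many organs, so a gene expressed in gill also carries models seen only in brain or gonad. rMATS constructs candidate events from all of them. With identical reads, you can get a substantially longer significant list, containing additional real events alongside structures your gills never make. Reads shared with expressed isoforms are the likely explanation, though this is untested. A stringent P value cannot settle the matter, because it does not show that both paths exist.

1. Align once, and use those files for both runs, since annotation also influences mapping.
2. Run rMATS with the full annotation and with a copy restricted to isoforms supported in freshwater or seawater gills. Be generous, as heavy pruning loses real events.
3. Match the outputs by genomic coordinates, allowing the two paths to exchange labels. Flag calls found only with the full annotation, without discarding them.
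4. Verify both paths of each significant event. Spend most of your time here. If your collaborator has independent gill evidence for a whole path, use it. Otherwise, pool all sixteen fish and require split reads across each defining junction. A cassette exon needs reads joining it to the upstream exon, reads joining it to the downstream exon, and reads skipping it. The summed inclusion count can look healthy when one junction has nothing. Pooling protects forms made in only one salinity.
5. For each annotation, divide unsupported significant calls by all significant calls. Repeat with minimums of, say, one, three and ten reads.
6. Confirm the events central to your paper by RT-PCR.

For a second opinion, try EventPointer BAM, which builds its graph mainly from alignments. De novo capability alone does not make a tool safe. The evidence for this problem comes from a few synthetic genes, and the checks are not a validated filter, so let step 5 indicate its size in salmon.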